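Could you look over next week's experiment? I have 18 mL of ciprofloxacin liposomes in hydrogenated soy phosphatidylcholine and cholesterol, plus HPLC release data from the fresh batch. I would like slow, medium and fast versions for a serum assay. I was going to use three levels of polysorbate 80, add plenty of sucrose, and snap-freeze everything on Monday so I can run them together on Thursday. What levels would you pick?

Switch to polysorbate 20 at 0.05%, 0.1% and 0.2%. Brij 30 also withstands freezing, but sucrose will not stop polysorbate 80 from aggregating your lipid.

Expect small, medium and large bursts, all with slow tails. Monday's freeze will crystallize the retained drug, cutting its release rate approximately in half. Evidence is modest, so verify this against unfrozen material using 100 × (R30 − R0)/(100 − R0), where R is percent free drug at zero or thirty minutes.

For a version that is faster throughout, treat never-frozen stock on Thursday with 0.2–0.4% polysorbate 20 under hypotonic conditions.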